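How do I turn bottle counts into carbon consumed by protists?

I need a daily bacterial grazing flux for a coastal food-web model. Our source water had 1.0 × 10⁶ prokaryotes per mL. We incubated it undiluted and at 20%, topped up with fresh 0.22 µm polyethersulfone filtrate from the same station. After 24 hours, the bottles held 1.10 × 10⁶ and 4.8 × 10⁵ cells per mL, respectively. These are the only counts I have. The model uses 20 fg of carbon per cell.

A quick calculation would give about 20 µg C per litre per day, probably twice the real flux. It would start the diluted bottles at 2.0 × 10⁵ cells per mL and treat cells that arrived in the diluent as new growth. Around a tenth of coastal prokaryotes pass a 0.22 µm filter, so include them by default.

1. Choose the passage fraction f. For polyethersulfone, use 0.12 with a range of 0.09-0.15. Other materials differ.

2. Reconstruct the start from source abundance N and whole-water fraction D. N₀ = N × [D + (1 − D) × f] gives 2.96 × 10⁵ cells per mL. This is the step that changes your answer most.

3. Calculate net growth as k = ln(Nₜ/N₀)/t. You get 0.483 per day for the diluted bottles and 0.095 for the undiluted ones.

4. Calculate grazing as g = (0.483 − 0.095)/(1 − 0.2), or 0.485 per day. Keep D at 0.2 here because it represents relative grazer abundance. Gross growth is 0.095 + 0.485 = 0.58 per day.

5. Find mean undiluted abundance as (Nₜ − N₀)/(kt). This is 1.05 × 10⁶ cells per mL, equivalent to 21 µg C per litre.

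6. Multiply that biomass by g to obtain about 10 µg C per litre per day.

7. Repeat with f = 0.09 and 0.15, which gives about 12 and 8. This spread covers only the passage assumption.

Report that f was assumed. Evidence for the range is limited to a little coastal sampling, and passage cannot reliably be predicted from abundance or water conditions. Note also that passing cells are unusually small and enriched in groups such as Pelagibacterales, so the diluted community may grow at a different rate.

For future runs, count every mixture at time zero, measure f as filtrate abundance divided by source abundance, and incubate a filtrate-only bottle. Set the cytometer to detect dim cells, and never subtract the filtrate as a blank.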